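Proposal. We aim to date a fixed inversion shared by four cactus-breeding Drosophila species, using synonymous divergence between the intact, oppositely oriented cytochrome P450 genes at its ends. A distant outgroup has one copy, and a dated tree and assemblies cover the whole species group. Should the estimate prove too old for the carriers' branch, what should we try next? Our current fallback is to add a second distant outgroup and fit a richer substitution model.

Review. Selection on detoxification enzymes will occur to most readers, but using synonymous sites largely answers that objection.

The weaker assumption is that two changes found together were made together. When separate steps can leave the same product as a single step, a clock started by the first says little about how recently the second occurred. Measuring more precisely leaves the gap untouched.

In this proposal, the genes began diverging at duplication. Repair of staggered breaks would make that the moment of inversion too. But an inversion that cuts between long-standing tandem copies also leaves one at each end, reversed relative to its partner. An excessive age could therefore be a correct date for the wrong event, and the applicants might blame a sound model. Another distant single-copy outgroup won't help, since the duplication could postdate its departure as well. Nor is the two-step history rare enough to reject for being less parsimonious.

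I would replace the fallback. Score the arrangement across the group, and place the inversion between the four carriers' common ancestor and their separation from the closest noncarriers. Inspect those noncarriers for adjacent copies, and build a gene tree to locate the duplication. Align the breakpoints, including noncoding DNA. Unless they show an arbitrarily copied segment and the dates agree, report the species interval as the inversion's age, and copy divergence only as a rough ceiling.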